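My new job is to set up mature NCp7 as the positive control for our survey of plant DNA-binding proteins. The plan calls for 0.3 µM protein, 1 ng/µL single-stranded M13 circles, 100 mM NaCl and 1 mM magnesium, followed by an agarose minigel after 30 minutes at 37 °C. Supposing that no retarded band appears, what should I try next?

Before changing anything, I should ask what I expect of a large, loosely coiled substrate. Binding adds bulk and cancels charge, but it can also reel the coil in. When that contraction wins, the complex is the quicker species.

NCp7 reels in M13, so an empty upper lane wouldn't mean a failed control. If I piled in protein until the well lit up, I'd be replacing individual complexes with aggregates and teaching everyone that binding looks like that.

My DNA comes to about 3 µM nucleotides, giving one protein per ten. That is near saturation, where dilute circles in magnesium are compacted and migrate ahead of free DNA. A minigel might not separate the two.

So my next move would be better resolution: 25 cm of 1% agarose in 0.5× TBE, at 3 V/cm for 17–18 hours. I'd titrate from zero to 0.6 µM, with free DNA on both flanks, expecting a steady advance and then smearing as excess protein drives the separate fusion step. The dose giving the fastest clean band would become our control, with its position marked on the scoring sheet as bound.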